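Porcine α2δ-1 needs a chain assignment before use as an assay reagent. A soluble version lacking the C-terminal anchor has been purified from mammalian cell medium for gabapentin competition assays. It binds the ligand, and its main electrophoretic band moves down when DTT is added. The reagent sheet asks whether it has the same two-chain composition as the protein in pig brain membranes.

The usual approach is to read the downward shift as release of δ, but a band can move without losing anything. The comparable human construct from HEK293 cells runs roughly 20 kDa lower when reduced even though it is mainly uncleaved. Gabapentin binding is no help, as uncleaved preparations bind too.

**Check the C-terminus.** Blot untreated and reduced reagent with an antibody recognising porcine δ, retaining small products. Any δ signal in the large reduced band marks uncut protein.

**Check the mass.** Calculate the size of δ in your truncation, then obtain intact masses before and after reduction. Cut protein should lose that amount plus attached glycans. Matching masses support a single chain. Use the measured pair, because glycosylation distorts comparison with the sequence.

**Resolve disagreement.** Repeat with denaturant in case reduction was incomplete.

**Complete the sheet.** Expect little cleavage, although the evidence covers only a narrow range of soluble human and porcine constructs, so let your own tests decide. The brain protein is normally processed and cannot vouch for the recombinant reagent.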